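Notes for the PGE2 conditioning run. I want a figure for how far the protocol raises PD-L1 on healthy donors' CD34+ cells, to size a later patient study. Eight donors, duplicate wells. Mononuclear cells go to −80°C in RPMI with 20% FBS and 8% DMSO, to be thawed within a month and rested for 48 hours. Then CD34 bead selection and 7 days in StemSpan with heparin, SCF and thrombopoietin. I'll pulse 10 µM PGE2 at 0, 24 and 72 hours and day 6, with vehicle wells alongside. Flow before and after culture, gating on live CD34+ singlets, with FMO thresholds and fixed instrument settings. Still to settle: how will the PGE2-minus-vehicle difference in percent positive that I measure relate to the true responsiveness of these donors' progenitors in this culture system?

The measured difference should be a fair estimate of how much this protocol raises the percentage of PD-L1-positive progenitors in these donors, within ordinary sampling error.

I did wonder whether freezing would change the response. A few weeks at −80°C in 8% DMSO will cost some cells, but CD34+ cells tolerate this reasonably well, and dead ones are gated out. Any general effect of thawing on PD-L1 is shared by the PGE2 and vehicle wells and subtracts out. To bias the difference, freezing would have to alter PGE2 responsiveness lastingly or selectively remove the responsive cells. I have no particular reason to expect either. Acute thaw stress largely settles over a day or two, the first pulse follows a 48-hour rest, and the readout comes nine days after thawing, on cells that have been dividing.

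I'll average the duplicates, calculate one PGE2-minus-vehicle difference per donor, and report the mean in percentage points with its 95% confidence interval. That mean and the standard deviation of the differences will size the patient study, allowing for the imprecision of eight donors.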